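When an overall gain or loss is attributed to one process, every other contributor swells the estimate, and a simple blank may miss them all.

Consider weighing the polyamine coating on carbon nanotubes by burning it off. Coated tubes probably burn early as well, so their carbon is counted as polymer. A blank of bare tubes survives the heat and reveals nothing.

Or consider weighing a cell as it enters division. Its accelerating gain looks like biosynthesis, but the excess probably comes from solutes entering as it swells. Blocking the swelling, while confirming that protein synthesis is unchanged, gives a better estimate.

**Exercise.**

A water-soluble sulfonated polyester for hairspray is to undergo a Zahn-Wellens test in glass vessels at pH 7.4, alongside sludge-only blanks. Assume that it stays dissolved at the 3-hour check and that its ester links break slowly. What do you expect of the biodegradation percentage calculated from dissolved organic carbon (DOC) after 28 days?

**Solution.** Here again, an entire loss is assigned to one process. Any sorbed carbon joins the total, like burning nanotubes or incoming solutes, and the blank contains no polymer to reproduce it. Expect a figure that may be much too high, although its size cannot be derived.

The 3-hour check tests only the starting material. Fragments freed over subsequent weeks probably sorb, and sparse evidence suggests that the overestimate can exceed twofold.

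Whereas swelling can be blocked, here we change the readout. Incubate 30 mg/L test carbon with 100 mg/L sludge solids in sealed bottles with CO₂ traps, measuring both oxygen uptake and DOC. Report biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand, and label the DOC result as removal.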